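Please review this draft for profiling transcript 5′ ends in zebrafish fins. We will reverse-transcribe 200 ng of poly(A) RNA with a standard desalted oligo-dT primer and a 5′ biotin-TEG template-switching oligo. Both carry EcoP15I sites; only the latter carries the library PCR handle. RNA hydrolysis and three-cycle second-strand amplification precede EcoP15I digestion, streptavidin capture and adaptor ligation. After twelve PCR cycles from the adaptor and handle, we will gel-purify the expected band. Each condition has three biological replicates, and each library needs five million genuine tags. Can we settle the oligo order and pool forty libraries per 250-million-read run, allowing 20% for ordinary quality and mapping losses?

Forty libraries from 250 million reads, less 20%, gives me exactly five million each. I have no allowance for uneven pooling, let alone artifacts, so I need to know what else could reach the final band.

Concatemers of the switching oligo should be largely suppressed by its 5′ biotin-TEG. Ordinary internal cDNA fragments lack the handle and should not amplify. Hydrolysis is harmless to the first strand, though that strand carries only a copy of the switching oligo, so I assume a biotinylated handle primer makes the second strand. Truncated cDNAs and strand invasion will contribute some false starts, which further erode the count.

The unused oligo-dT worries me more. At roughly 2 kb per transcript, 200 ng is about 0.3 pmol of RNA, so typical primer amounts will be in large excess. Reverse transcriptase can tail and switch on products containing little or no transcript, and can also copy free DNA oligos, switching at their unblocked 5′ ends. Desalting leaves synthesis fragments that may add to this. The resulting molecules are DNA and survive hydrolysis. They can acquire the handle, biotin and EcoP15I sites from both oligos, so they can be cut, captured, ligated and amplified just like real tags.

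Would the gel remove them? EcoP15I cuts about 25 to 27 bases from its site regardless of the intervening sequence, so a sufficiently long oligo-derived product gives the same band as a genuine tag. Digestion erases the size difference I would need. Biological replicates would all share the contamination. I cannot predict its fraction, but even 25% would leave only 3.75 million tags per library.

I would not settle the order or the forty-library pool, because primer-derived tags could consume a substantial share of the run unnoticed. I would order the oligo-dT purified and with a non-biotin 5′ block, since biotin would send its fragments onto the beads. I would then sequence one pilot library shallowly and set the pool size from its genuine-tag fraction, with room for imbalance.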